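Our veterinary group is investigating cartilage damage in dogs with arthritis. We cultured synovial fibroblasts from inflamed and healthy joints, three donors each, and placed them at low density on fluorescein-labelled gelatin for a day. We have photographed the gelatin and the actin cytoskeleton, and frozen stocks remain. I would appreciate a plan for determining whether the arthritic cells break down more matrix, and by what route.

The route may show in where the damage lies. A fibroblast can erode its own attachment site, or shed protease-bearing vesicles that erode gelatin elsewhere. Disease might affect the second much more than the first. The customary measurement beneath each cell would miss this, and summing all damage would obscure which route changed.

1. Keep cultures sparse, with equal density and exposure time across donors, in at least three independent runs. Extra cells can inflate distant damage, and crowding defeats the analysis.
2. Carry a cell-less coverslip through the incubation to reveal false holes. Open ground on a seeded coverslip may be truly eroded, so it is no substitute.
3. Convert actin to a solid silhouette by thresholding and hole filling. Whatever remains of the field is the cell-free area.
4. Have a blinded observer record holes as within or beyond the silhouettes. Those aligned with actin puncta suggest invadopodium-like structures. Software should use one intensity threshold and size limit, validated manually down to small holes.
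5. Derive three values per dog. Divide cells overlying holes by all cells and multiply by 100. Divide holes within silhouettes by degrading cells. Divide holes beyond them by cell-free area. For merged patches, measure eroded area on each side instead. If the third value stays at blank level, the other two suffice.
6. Thaw cells and track them on identical gelatin, taking a frame every 10 minutes for 16 hours. Still images cannot tell crossing trails from released enzyme, and migration on plastic may mislead. If the more damaging cells are no faster, distance covered is unlikely to be responsible, though heavier footprints remain possible.
7. Confirm release with zymography and immunoblotting of serum-free conditioned medium, adjusted to cell counts. Probe distant holes and pelleted vesicles for the candidate enzyme and CD63, using antibodies validated in dog. Silence the enzyme and obtain the three values again.

This reasoning rests on limited tumour cell work, so the last step is your test of whether it holds in joint cells.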